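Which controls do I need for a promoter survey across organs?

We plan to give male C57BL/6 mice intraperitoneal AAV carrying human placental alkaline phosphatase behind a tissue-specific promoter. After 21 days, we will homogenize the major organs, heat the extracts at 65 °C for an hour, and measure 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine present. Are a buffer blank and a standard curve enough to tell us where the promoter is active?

Add mice that receive only PBS, and assay their kidneys alongside the treated kidneys. In the system you describe, kidney homogenates read high with no vector at all, despite the heat and inhibitor. A buffer blank cannot reveal this, and neither can another organ, so your present design could make a specific promoter look leaky.

I would organize the work this way.

1. Before the main experiment, run kidney and liver from about three untreated or PBS mice at 30 µg protein per well, with your blank and placental phosphatase standards. If the kidney slopes are as low as liver and the blank, you can handle kidney like any other organ.

2. In the experiment itself, take PBS and treated kidneys through the same preparation and assay.

3. At harvest, fix part of every kidney in paraformaldehyde. Stain with nitroblue tetrazolium and X-Phos, including PBS kidney and a tissue known to express the reporter. Kidney can read high as a homogenate yet show no stain after fixation, a mismatch that remains unexplained.

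4. If both groups read similarly high and the kidneys do not stain, call the signal background. You can leave kidney out of the quantitative comparison, explain why, and show the staining. That costs you a kidney value and leaves weak expression possible.

5. Credit a high kidney value to the reporter only if it exceeds PBS kidneys and staining or reporter mRNA supports it. If those controls are missing, list kidney as unresolved.

Brain, heart, lung, liver, pancreas, spleen and skeletal muscle have no comparable background under this protocol, so interpret them normally wherever the PBS values are low. Put the PBS group into your animal order now, and have fixative ready on harvest day.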